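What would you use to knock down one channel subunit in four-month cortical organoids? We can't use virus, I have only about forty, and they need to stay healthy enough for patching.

I'd use a gapmer antisense oligo added straight to the medium. Gapmers enter neurons without a transfection reagent, so you avoid the damage from lipids or electroporation. Order a fully phosphorothioate 5-10-5 2'-MOE design, purified and sodium salt exchanged, and check it against related subunits.

To make forty organoids go far enough:

- Screen five to eight sequences in 2D human neurons that express the subunit, and keep the best two. Matching phenotypes from both are your best evidence of specificity.
- Spend about twelve organoids on a pilot, with three each for the two oligos and a non-targeting control at 3 µM, plus three untreated. Replenish at each feed and run qPCR at 10 to 14 days, aiming for about 70% knockdown. Go to 5 to 10 µM if it's weak, or 1 µM if they shed cells.
- Split the rest between the two gapmers and the control. Treat for three to four weeks before patching, since channel protein can lag well behind the mRNA.

Penetration is the main limitation. Uptake is strongest near the surface, so bulk qPCR may understate knockdown in the cells you record. Patch in the outer 100 µm or so, or slice the organoids and treat them in culture after a week or two of recovery, which also lets each one supply several conditions. A little fluorescently labelled oligo will show how deep it gets, though not whether it's active.

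Record in oligo-free solution, because phosphorothioates can acutely alter excitability. Compare resting potential and input resistance between control oligo and untreated cells, and save neighbouring slices for protein or RNA.

If no gapmer works, self-delivering siRNA such as Accell at about 1 µM is the next choice. Electroporating an shRNA plasmid with GFP is better if you need marked cells beside untreated neighbours, but expect tissue damage and few labelled mature neurons at this age.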